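A mouse geneticist naturally assumes that a gene flagged for deletion works normally until the deleting enzyme arrives. In one allele of Atf4, however, the inserted DNA already disrupts the gene's message. The controls lack the protein too, so deletion seems to do nothing. In general, an effect vanishes from any comparison whose baseline shares it.

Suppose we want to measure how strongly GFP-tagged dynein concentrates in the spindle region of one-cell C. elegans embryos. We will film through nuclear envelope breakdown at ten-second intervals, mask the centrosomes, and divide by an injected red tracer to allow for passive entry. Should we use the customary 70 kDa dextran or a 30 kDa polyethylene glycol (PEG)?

The tracer, like the control mouse, is presumed to lack the property under test, and whatever it has will be discounted from the answer. Here dextran is the faulty control. For unknown reasons it accumulates in the spindle region after breakdown, whereas PEG, on limited evidence, does not. Dynein peaks at only about 1.5 times the initial embryo intensity, so a similar rise in tracer would make it look passive.

Choose PEG. Another dextran is unlikely to help, because different sizes accumulate almost simultaneously. Inject nonreactive rhodamine-PEG into the gonad and wait at least three hours. Its size is an estimate and the division is not yet validated, so first image it alone. It should stay outside intact pronuclei, then settle at a spindle-to-cytoplasm ratio near one, matching free GFP in separate embryos. Divide only after it reaches that plateau.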